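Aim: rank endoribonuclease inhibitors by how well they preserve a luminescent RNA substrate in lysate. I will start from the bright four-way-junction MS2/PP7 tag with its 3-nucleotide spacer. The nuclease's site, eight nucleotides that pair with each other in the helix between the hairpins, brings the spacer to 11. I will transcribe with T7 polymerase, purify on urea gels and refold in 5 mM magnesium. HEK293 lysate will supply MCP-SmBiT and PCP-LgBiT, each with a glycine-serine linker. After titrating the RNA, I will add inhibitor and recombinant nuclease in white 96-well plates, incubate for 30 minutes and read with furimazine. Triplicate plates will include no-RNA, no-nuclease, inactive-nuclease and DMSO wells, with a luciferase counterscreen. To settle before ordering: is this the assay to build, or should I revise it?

For light to report protection, the intact RNA must be bright and the cut RNA must be dim. Several threats to that relationship are already covered. No-nuclease and inactive-nuclease wells account for background effects of the lysate and enzyme preparation, the counterscreen catches luciferase inhibitors, and titration should keep excess RNA from separating the two fusion proteins onto different molecules. Gel purification followed by refolding in magnesium is also sensible.

What does not automatically carry over is the brightness of the parent tag. Its rigid junction holds the two coat proteins in a favourable orientation, and inserting paired nucleotides changes both distance and twist. As a rough estimate, each RNA base pair adds 0.28 nm and 33 degrees. Eight nucleotides forming four pairs would therefore add about a nanometre and turn one hairpin by about 130 degrees, potentially pointing SmBiT away from LgBiT. Glycine-serine linkers may absorb some of this, but you cannot assume they will reach around bulky coat protein dimers. Normalizing to no-nuclease wells would not recover the lost signal.

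The same geometry affects what cleavage does. A cut within a folded scaffold may leave both hairpins attached through base pairing. If the intact reporter is badly oriented, the extra flexibility could even increase light output, making protection look like loss of substrate. Your controls would expose a poor window, but only after you had committed to the construct.

I would revise before ordering. I am fairly confident that the insertion puts the signal at risk, although its size needs measuring. First, order a small series of helix lengths containing the site, including your design and one adding roughly a full turn, about eleven base pairs, to restore the parent orientation. Second, compare these with the parent tag in lysate, both intact and after digestion confirmed on a gel. Build the screen around whichever starts bright and loses the most signal when cut.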